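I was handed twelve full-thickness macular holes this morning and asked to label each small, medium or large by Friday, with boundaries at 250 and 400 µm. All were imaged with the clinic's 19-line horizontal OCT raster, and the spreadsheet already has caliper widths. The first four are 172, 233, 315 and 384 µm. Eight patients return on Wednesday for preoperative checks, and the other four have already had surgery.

Before sorting these, I need to ask what the calipers crossed. I want the narrowest gap through the depth of the hole, taken in the direction where the hole is widest. An oval hole can point anywhere, and about three in four point away from horizontal. These widths are therefore approximate lower bounds, and a denser raster would still cut in the same direction.

Wednesday is my chance to measure properly. I will take about 24 radial sections, centering them by hand while the other eye holds a fixation target. I will reject decentered sets, since they can make a hole look more oval than it is. In the 1:1 µm view, I will pick the widest meridian and measure its waist parallel to the pigment epithelium, staying off any operculum. Then I will divide the gap in the perpendicular section by that waist. A ratio close to one tells me direction hardly mattered. These readings go in unadjusted.

For the operated eyes I can only estimate, by adding 45 to 50 µm. On that basis, 233 is probably medium and 384 probably large, while 172 and 315 probably stay put. Individual eyes scatter around that allowance by some 60 µm, so I will write entries such as "384 µm, horizontal raster, probably large." That also preserves the original for comparison with trials that used horizontal scans.

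The allowance may not transfer to our machine. I will average radial minus horizontal in my eight paired eyes and plot the differences against size, accepting that eight gives only a crude check.

In a few weeks I will reread everything masked, plot differences against means, and double the standard deviation of the differences. About 25 µm would be expert repeatability, and up to 60 µm is usual for a learner. Even excellent repeatability would say nothing about scan bias. Nor will I claim the new labels predict surgical results better, because that has not been established.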